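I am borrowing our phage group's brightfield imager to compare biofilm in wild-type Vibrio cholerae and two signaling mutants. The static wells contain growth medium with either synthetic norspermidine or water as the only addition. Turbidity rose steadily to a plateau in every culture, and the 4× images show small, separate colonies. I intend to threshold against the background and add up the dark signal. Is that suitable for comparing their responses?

Counting everything darker than background is the standard approach, and it can mislead after extensive phage lysis, when matrix-deficient cells may form large aggregates that pass for biofilm. Your cultures received only norspermidine or water and grew without clearing, so that cause is absent.

Go ahead as planned. Invert the images, correct the background, apply one fixed threshold, and sum the inverted intensity within the mask. Inspect a few overlays, then compare each strain with its water control. You have no reason to impose an upper size limit, which could discard real colonies.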